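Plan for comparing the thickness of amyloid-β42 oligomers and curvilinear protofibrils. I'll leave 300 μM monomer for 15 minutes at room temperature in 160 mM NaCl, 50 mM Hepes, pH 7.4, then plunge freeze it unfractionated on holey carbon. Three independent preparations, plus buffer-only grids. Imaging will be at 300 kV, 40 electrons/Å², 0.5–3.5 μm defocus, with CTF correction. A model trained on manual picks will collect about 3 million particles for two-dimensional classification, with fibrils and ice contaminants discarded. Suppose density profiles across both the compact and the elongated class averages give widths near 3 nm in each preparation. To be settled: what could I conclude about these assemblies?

Small, flexible particles are difficult to align, so the first question is whether picking and averaging could manufacture a common width. A trained picker favours what you showed it, and classification can align noise. However, curvilinear protofibrils should be visible in the micrographs, their long axis helps alignment, and buffer grids test whether background alone yields similar classes. Variable curvature mainly blurs the ends and broadens the average. It is unlikely to turn substantially thicker assemblies into 3 nm strands. The smallest compact particles are less secure, so compare their averages with clearly visible individual examples.

The optics could also make different objects look alike if they limited resolution to about 3 nm. Your first CTF zeros lie at roughly 1 to 2.6 nm, and correction across that defocus range should readily distinguish 3 nm from 5 nm. Differences of a few ångströms would remain sensitive to alignment and how you define the edge.

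Finally, some compact classes could be end-on views of short protofibrils, which would naturally share their width. Ice thickness limits this for longer assemblies, and it matters more for counting oligomers than for measuring thickness. A few tilt series would resolve it if you need those counts.

You could reasonably conclude that the detectable oligomers and curvilinear protofibrils under these conditions share a projected thickness of about 3 nm and differ mainly in length. That is consistent with protofibrils forming by extension of oligomers at roughly constant thickness, although a single time point does not establish that pathway or a shared molecular fold.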